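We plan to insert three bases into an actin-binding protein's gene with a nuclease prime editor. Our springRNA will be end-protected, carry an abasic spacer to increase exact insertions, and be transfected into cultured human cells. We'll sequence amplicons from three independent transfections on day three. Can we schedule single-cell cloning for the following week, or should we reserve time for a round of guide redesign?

Guide degradation is what most people would ask about, but your end protection already addresses it.

What catches my eye is the expectation that preventing errors will supply more correct product. Removing failures can improve a success rate merely by shrinking the total. That misleads when the failures aren't replaced by successes, as in zebrafish embryos. There the spacer suppresses scaffold copying without detectably increasing exact insertions, and higher yield calls for a pegRNA with a homology arm.

You are working in cultured human cells, where the spacer does increase exact insertions, so the embryo result gives you no reason to schedule a redesign. Keep the guide, book the cloning, and let your routine triplicates set how many clones to pick.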